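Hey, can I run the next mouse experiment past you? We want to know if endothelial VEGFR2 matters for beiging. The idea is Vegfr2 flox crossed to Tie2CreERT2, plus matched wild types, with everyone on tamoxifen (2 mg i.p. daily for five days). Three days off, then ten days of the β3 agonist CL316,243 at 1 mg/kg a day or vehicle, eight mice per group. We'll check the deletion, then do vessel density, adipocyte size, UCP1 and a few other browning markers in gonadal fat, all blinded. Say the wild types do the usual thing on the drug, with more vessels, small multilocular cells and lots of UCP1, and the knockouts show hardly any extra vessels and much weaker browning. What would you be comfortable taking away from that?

Short tamoxifen washouts suit tissues that clear the drug readily and are otherwise little affected by it. Fat meets neither condition well: it retains tamoxifen, which can cause transient fat loss and some browning. Three days will not clear it. However, every group receives the same exposure, and the vehicle arms reveal the altered baseline. Tamoxifen would have to act very differently between genotypes to create this result, while the normal wild-type response shows that the tissue remains competent. Continued recombination would merely reinforce the intended deletion.

The Tie2 driver raises another question, because constitutive Tie2-Cre also deletes in blood lineages. Adult induction is much more restricted to endothelium, where VEGFR2 is predominantly expressed, so a blood-cell explanation is unlikely. Activated CreERT2 can itself impair angiogenesis, and Cre-only mice would check this, but nearly abolishing the response is much more readily explained by loss of the principal angiogenic receptor.

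With deletion confirmed, the reasonable conclusion is that endothelial VEGFR2 is needed for the vascular expansion and full beiging of gonadal fat induced by CL316,243. Whether the endothelium contributes through new vessels, perfusion or paracrine signals remains open, and the deletion is not confined to adipose vessels.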